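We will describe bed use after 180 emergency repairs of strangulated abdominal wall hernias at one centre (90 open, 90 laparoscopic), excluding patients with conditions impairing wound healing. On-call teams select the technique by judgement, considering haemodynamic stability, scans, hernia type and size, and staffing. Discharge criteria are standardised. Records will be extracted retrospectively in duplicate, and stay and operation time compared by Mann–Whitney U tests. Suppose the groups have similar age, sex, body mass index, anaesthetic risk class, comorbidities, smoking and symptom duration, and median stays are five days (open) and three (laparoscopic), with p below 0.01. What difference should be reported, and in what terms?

Because the teams chose the operation, the first thing to ask is whether the open group was simply older, frailer or later to present. To produce a two-day gap, those factors would need a substantial imbalance, and you have similar age, anaesthetic class, comorbidity and symptom duration. Small remaining differences in them are unlikely to explain it. Standardised discharge criteria also make it likely that the stay ends at a comparable point of recovery in both groups.

That similarity does not extend automatically to the state of the hernia. An unstable patient, a large defect or a scan suggesting dead bowel tends to prompt open repair, and each lengthens the stay whatever the incision. Those differences would not cancel, and they could plausibly account for a good part of the gap. This would matter greatly if you claimed that laparoscopy saves two days. Your stated aim, however, is to describe bed use, and those beds were occupied whatever the reason for choosing the operation. Selection limits the explanation while leaving the description valid.

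Report the observed two-day difference in medians. You could write: "Among 180 eligible patients at one centre, with technique selected by the on-call team, median stay was three days after laparoscopic repair and five after open repair (Mann–Whitney p < 0.01)." Add interquartile ranges and a confidence interval for the difference, plus mean or total bed-days, since medians do not capture the long stays that drive occupancy. State the wound-healing exclusion and how conversions were classified, and show stability, hernia type and size, and bowel resection by group. Describe laparoscopy as associated with a shorter stay under your current selection practice, without implying that switching the open cases would free two days each.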